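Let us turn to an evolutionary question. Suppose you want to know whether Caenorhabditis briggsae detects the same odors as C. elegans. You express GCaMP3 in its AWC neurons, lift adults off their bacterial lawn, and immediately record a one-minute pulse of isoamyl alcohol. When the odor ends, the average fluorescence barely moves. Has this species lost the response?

Those worms were eating moments before you imaged them. In C. elegans itself, that can erase the detectable response, so your flat trace cannot establish a species difference. Results vary between laboratories, and we cannot assume that C. briggsae follows the same rule, so test it. Hold separate groups of both species without food for intervals from zero to two hours, match their timing, and compare odor removal with buffer switches. Only if starved C. elegans respond while starved C. briggsae stay flat should you begin to pursue a species difference.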